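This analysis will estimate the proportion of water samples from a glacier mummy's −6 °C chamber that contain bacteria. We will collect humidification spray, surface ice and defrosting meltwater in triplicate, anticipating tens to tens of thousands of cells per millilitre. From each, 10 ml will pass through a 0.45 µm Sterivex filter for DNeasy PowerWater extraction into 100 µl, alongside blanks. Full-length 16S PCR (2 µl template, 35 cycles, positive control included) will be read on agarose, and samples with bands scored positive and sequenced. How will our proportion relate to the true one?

Our proportion will probably underestimate the true one, because the most dilute samples can contain bacteria and still give no band.

Only 2 µl of the 100 µl extract enters each reaction, so we test the equivalent of 0.2 ml of water. At 50 cells per millilitre, that is ten cells before any losses. Allowing roughly 10 to 50% recovery and a few 16S copies per cell leaves about 2 to 25 templates, and some small cells will also pass through the 0.45 µm filter. A visible full-length product after 35 cycles often needs roughly a hundred to a thousand copies. Samples with tens of thousands of cells per millilitre should therefore be positive, those with hundreds will be borderline, and those with tens will often fail.

The positive control will show that the PCR works, but not that it detects so few templates. Clean blanks will support the positives without validating the negatives, and triplicates will share the same limit.

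We will therefore report the proportion with detectable bacterial DNA as a lower bound, and record missing bands as below detection. To get closer to the true figure, we will filter several hundred millilitres where available through 0.22 µm, elute in a smaller volume and use short-amplicon 16S qPCR against the blanks. A dilution series of known cell numbers, carried through filtration and extraction, will establish the detection limit.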